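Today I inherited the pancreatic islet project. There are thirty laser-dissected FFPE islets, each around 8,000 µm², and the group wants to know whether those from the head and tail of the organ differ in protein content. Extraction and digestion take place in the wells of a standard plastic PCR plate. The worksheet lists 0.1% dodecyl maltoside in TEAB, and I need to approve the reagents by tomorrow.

I will keep the dodecyl maltoside and approve the worksheet. I would omit it if the islets were in drops suspended beneath a Teflon chip, where sticking is probably minimal and detergent can cost identifications. Mine sit in ordinary plastic wells, which can adsorb much of such a small sample, so the usual reason for adding it stands. The Teflon finding is itself inconsistent across labs. To check my own setup, I can process five matched spare islets each way and compare protein counts from separate searches.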